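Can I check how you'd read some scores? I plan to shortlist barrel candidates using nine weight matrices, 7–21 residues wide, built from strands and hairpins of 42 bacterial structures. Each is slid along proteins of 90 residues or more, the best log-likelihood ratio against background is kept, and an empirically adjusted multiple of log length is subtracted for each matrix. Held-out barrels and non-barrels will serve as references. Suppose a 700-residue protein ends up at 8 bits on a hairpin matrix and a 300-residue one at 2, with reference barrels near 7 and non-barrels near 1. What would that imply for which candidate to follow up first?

Best-window scoring with a log-length correction comes from the statistics of random sequences. It assumes that windows have roughly background composition and that the number of effectively independent chances to match grows in proportion to length. Both assumptions deserve a check in real proteins.

The longer protein has about 2.3 times as many windows, which would typically raise its best chance score by roughly 1.2 bits. The gap here is 6 bits, and it remains after an empirically adjusted length penalty. Overlap between windows changes the effective number of trials by a similar factor for both proteins. Even omitting the correction altogether would explain only a small part of the difference, so length is not a credible reason to reverse the ranking.

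Composition and local structure are less ideal. A repetitive segment, or an amphipathic hairpin in a soluble protein, could match a matrix derived from bacterial barrels without crossing a membrane. That would have to contribute about 6 bits more in one candidate than in the other. It can happen for an individual protein, but the real non-barrel references already sample such features and centre near 1, while held-out barrels centre near 7. Nothing given suggests that this candidate is unusually biased. The spread of the references and the rarity of barrels in the search set would determine its actual probability of being a barrel, but are unlikely to alter the order.

The 700-residue protein should be followed up first. Its adjusted score of 8 is typical of the reference barrels, whereas the 300-residue protein's 2 is close to the non-barrels, and no further length discount is warranted. The score supports a barrel-like hairpin rather than proving a whole barrel, so the natural next step is to inspect the matched segment and see whether the other eight matrices also give barrel-like scores.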